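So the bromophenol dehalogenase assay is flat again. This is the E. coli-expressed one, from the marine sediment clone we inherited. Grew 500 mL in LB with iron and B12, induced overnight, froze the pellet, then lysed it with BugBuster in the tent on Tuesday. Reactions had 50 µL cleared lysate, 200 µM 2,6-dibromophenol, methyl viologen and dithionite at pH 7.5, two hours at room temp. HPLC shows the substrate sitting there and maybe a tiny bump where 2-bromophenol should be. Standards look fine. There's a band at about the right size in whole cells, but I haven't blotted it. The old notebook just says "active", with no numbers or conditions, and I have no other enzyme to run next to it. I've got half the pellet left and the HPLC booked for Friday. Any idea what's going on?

My best bet is that you're making protein without its cofactors. E. coli takes up only limited B12 even when it's in the medium, and ordinary aerobic expression loads the iron-sulfur clusters badly. The protein often ends up insoluble as well, which a whole-cell band won't reveal. Next I'd suspect the assay, since old dithionite loses strength and its sulfite product can inhibit corrinoid enzymes. Third, the clone or substrate may not be what the notebook meant.

For Friday, lyse the remaining pellet in anoxic buffer and run soluble and insoluble fractions on a gel. Assay both whole and cleared lysate with 1 mM methyl viologen and 2 mM titanium(III) citrate, or fresh dithionite if that's all you have. Use four times as much lysate, sample at two hours and overnight, and check that the vials stay blue. Include boiled and no-lysate controls, and try 2,4,6-tribromophenol if you have it. Spike one finished sample with 2-bromophenol to check the bump's retention time. If it grows with time and only with unboiled lysate, you probably have a little active enzyme, which an empty-vector control can confirm next round.

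Meanwhile, sequence the plasmid and request the B12 uptake plasmid pBAD42-BtuCEDFB, ideally with a ΔiscR or Suf-restored BL21(DE3) strain. Better loading is the likeliest real fix. Grow with 0.2% arabinose and a few micromolar hydroxocobalamin, make the culture anoxic at an OD of about 0.6, add iron and cysteine, and induce with 0.1 mM IPTG overnight at 16 °C. Ask for an NpRdhA construct too, as it handles ortho-bromophenols, tolerates oxygen and would give you a positive control.

If you're using T7 in plain BL21(DE3), compare it with a trc vector such as pTrcHisA in DH5α while you wait, inducing anoxically with 1 mM IPTG. That can give much more activity even with native B12 uptake, perhaps because slower synthesis helps folding and loading, though the gain may vary by enzyme. Adding btuCEDFB on high-copy pRSFDuet can help further, even without T7 polymerase.

If your protein is mostly insoluble, remove any Tat signal and try a trigger factor fusion or its own RdhT chaperone, if it has one. Should it stay inactive while the control works, move to Bacillus megaterium, which makes its own cobalamin and can produce active dehalogenases.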